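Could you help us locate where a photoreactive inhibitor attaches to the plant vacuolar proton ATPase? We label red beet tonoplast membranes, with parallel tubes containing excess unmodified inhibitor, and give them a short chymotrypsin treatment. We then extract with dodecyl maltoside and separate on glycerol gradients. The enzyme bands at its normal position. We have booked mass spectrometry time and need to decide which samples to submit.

Most people would submit just the ATPase peak. However, a clipped complex can lose a strongly labeled piece in detergent without visibly shifting. This is sparsely documented, so check your enzyme directly. Stain and image the label on gels spanning the entire gradient, pellet included. Submit every band that excess inhibitor protects, even in crowded upper fractions, where ATPase fragments could pass for labeled contaminants. Alongside, run an unfractionated digest of labeled, purified ATPase. If it shows labeled pieces that the peak lacks, trace them before assigning the attachment region.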